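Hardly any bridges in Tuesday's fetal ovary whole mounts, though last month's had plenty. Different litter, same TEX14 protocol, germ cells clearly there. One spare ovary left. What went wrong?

My best bet is a staining failure, since TEX14 is more easily lost than a bright germ-cell marker. In order, I'd consider these:

1. The primary or secondary has deteriorated or changed lot. Bridges would be faint everywhere, including the surface. Use a fresh aliquot and a proven secondary.
2. Fixation ran longer or penetration was poor. Rings only near the surface point to penetration, so use 0.5% Triton and two or three nights in primary. Overfixed tissue may need antigen retrieval.
3. The imaging differed. Small rings vanish with a low-aperture objective or coarse steps, so reload last month's settings and use steps of 0.5 µm or less.
4. The litter was a different age, so check your staging. Around E12.5, many bridges have little or no TEX14 yet, and bridges decline toward birth, but a half-day error shouldn't remove nearly all of them.

Don't use the spare yet. First reimage one of last month's samples beside Tuesday's, comparing surface and center. If the old one still looks good, test Tuesday's antibodies against fresh ones on adult testis sections.

Once you have a working pair, cryosection the spare so that you get several attempts. Stain with and without citrate retrieval (pH 6, 95°C, 15 minutes), alongside testis. If the testis works and the ovary stays blank, try RacGAP1, which also marks young bridges, before concluding that this litter lacks bridges.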